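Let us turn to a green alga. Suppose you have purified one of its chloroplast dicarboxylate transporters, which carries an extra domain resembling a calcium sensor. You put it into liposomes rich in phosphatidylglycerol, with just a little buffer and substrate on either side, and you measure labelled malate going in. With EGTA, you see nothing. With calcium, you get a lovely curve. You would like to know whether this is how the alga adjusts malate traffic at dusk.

Before you answer, ask who else in that tube uses calcium. The lipids do. Their headgroups are negative, you gave them almost no salt, and then you removed their divalent partners. That alone can stop uptake, probably by making the membrane unstable. Put calcium back and even an unregulated protein looks switched on.

So give the lipids magnesium. Make the liposomes with 5 mM EGTA and roughly 3 mM magnesium chloride, and never wash them without magnesium. Then compare two buffers at pH 7.4, each with 5 mM EGTA and 1.5 mM free magnesium. One also gets 6 mM calcium, leaving about 1 mM free. Reset its pH. Notice that I said free magnesium: the calcium-free tube needs extra, because its EGTA binds some.

Now cut off the supposed sensor and repeat. Does calcium stimulate just as much? Then the sensor is not responsible. You want a response in the intact protein, and none in the truncation or a folded binding-site mutant. This behaviour is known from one mitochondrial carrier, so let those controls tell you whether it applies to your alga.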